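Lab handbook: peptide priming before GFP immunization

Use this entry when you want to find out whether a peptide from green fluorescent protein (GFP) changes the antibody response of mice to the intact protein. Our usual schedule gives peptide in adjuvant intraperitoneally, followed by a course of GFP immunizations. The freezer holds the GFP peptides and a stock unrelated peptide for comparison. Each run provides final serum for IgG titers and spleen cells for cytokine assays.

1. Always prime one group with adjuvant alone. This matters most, because an unrelated peptide can remove about two thirds of the later titer, making an inactive GFP peptide look effective. Lack of sequence similarity is no guarantee against this, nor is a negative test after priming.

2. Start all groups together and immunize them identically, so that only priming differs. Include buffer alone to reveal adjuvant effects. Where practical, use two unrelated peptides so that you depend less on either.

3. Calculate numbers beforehand, since small groups give ambiguous answers. For 80% power, each needs around 16s²/d² mice, with s the standard deviation and d the target difference, both in log10 units. Multiple comparisons require more.

4. Take log10 titers and find the test (T), unrelated control (C) and adjuvant-only (A) means. Obtain every pairwise difference by ANOVA with Tukey intervals, then convert with 10^difference. You need them all because T − C = (T − A) + (A − C) mixes a rise in one group with a fall in another.

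5. Record enhancement only where T clears A as well as C. Where T and A agree and C is lower, record suppression by the control. Mark imprecise results as unresolved. A run lacking a peptide-free group shows only a difference and must be repeated with one.

6. Test terminal samples against the control peptide, because antibodies to it can appear during protein immunization. Compare GFP-specific cytokines, including IL-17, with the adjuvant-only group, since the control may alter these too.

7. Titer sera on individual peptides as well as intact GFP. The total can hide increased binding to the priming peptide and those overlapping it.

8. Establish which group moved before asking why. Diversion of immune resources might explain suppression, but that is unproven.

Little is known about how common suppression is, so never use its rough size to adjust data. Our stock peptide earns more trust once it has matched adjuvant alone over this same complete schedule.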